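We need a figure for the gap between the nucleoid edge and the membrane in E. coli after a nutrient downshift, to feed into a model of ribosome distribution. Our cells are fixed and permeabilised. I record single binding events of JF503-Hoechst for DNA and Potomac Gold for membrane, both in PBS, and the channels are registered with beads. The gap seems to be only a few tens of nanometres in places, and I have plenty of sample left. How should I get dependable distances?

Sharpen both boundaries before measuring between them, because localisation error smears each edge into the gap. Your easiest improvement is to leave PBS behind. Neither probe depends on chemical switching, but both give more light in Tris with cysteamine (MEA). Expect the DNA positions to tighten by something like a third. The Hoechst probe's dwell times barely change, so the usual worry about thiols causing blinking should not deter you.

1. Prepare 100 mM Tris, 100 mM MEA and 10 mM NaCl just before use, correcting the pH to 8.0 afterwards. No scavenger is required.
2. Take a reference movie in PBS, wash three or more times, and repeat on those cells in the new buffer at the same settings.
3. Confirm higher photon counts, better unmerged NeNA precision, comparable event lengths and a stable localisation rate. This tests the mixture, as MEA's individual role is unsettled.
4. Collect all conditions in that buffer, merge consecutive localisations, and measure edge separations at the cell midplane. Report precision and registration error alongside them.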